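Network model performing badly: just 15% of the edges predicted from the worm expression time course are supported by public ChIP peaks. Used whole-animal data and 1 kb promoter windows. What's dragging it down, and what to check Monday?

The likeliest drag is whole-animal expression, which links genes that merely share a tissue or developmental timing. Still, 15% may be respectable, given how incomplete ChIP coverage is. Even good ChIP can miss occupied sites, so treat edges with a promoter motif but no peak as unconfirmed rather than false.

On Monday, first score only factors with ChIP data from a matching stage, and compare against shuffled networks preserving each factor's and target's edge count. Exclude HOT regions, which appear bound by almost everything. Twofold enrichment or better suggests useful signal. Check how many independently established targets the peaks recover, and add a second good dataset where available.

Next, try 2 kb windows plus first introns. Assign downstream operon genes to the operon's promoter, and use mapped start sites, because trans-splicing obscures the real ones.

Then require factor and target to share a cell type in a single-cell atlas. Whichever change most improves enrichment identifies your main problem. If none helps, add motif priors and benchmark against mutant or RNAi expression data.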